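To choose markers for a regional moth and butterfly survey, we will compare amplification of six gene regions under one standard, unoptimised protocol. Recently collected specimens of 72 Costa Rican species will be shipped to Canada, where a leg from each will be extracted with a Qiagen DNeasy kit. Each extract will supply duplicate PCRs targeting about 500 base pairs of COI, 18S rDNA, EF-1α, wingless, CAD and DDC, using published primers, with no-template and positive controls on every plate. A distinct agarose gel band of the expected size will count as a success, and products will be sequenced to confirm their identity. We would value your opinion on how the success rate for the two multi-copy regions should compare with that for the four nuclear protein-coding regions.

The natural expectation is that COI and 18S will amplify from more species than the four nuclear protein-coding regions. Mitochondrial DNA and ribosomal repeats typically supply hundreds or more templates per cell, whereas the other genes are present in one or a few copies per genome. The 18S priming sites are highly conserved, and standard COI primers work well across Lepidoptera. Nuclear coding primers are often degenerate and face variable third codon positions and sometimes introns, all of which hurt under an unoptimised protocol.

Could poor extracts produce failures that are wrongly blamed on primers? To distort the ranking, they would need to be common, which is unlikely for recently collected legs, column purification and targets of only 500 base pairs. Moreover, every extract is tested against all six regions. An unusable one would fail throughout, lowering all six rates without changing their order, and would be easy to recognise. A marginal extract would favour the multi-copy targets, but that is part of the practical performance the survey needs to measure. Plate controls and sequencing cover failed reagents and misidentified bands.

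The expectation holds, and the design is adequate to test it. COI and 18S should succeed in nearly all species, roughly 90% or more, while the nuclear coding regions should have lower and more variable success, with EF-1α and wingless probably doing better than CAD and DDC.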